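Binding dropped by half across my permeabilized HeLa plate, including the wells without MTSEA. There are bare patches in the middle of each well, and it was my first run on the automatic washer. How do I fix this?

The washer is almost certainly stripping off your cells, which lift easily once permeabilized. Central bare patches suggest the jets or aspiration pins are hitting the monolayer.

- Use the slowest dispense speed and aim at the well wall.
- Raise the aspiration pins about 1 to 2 mm, move them to the edge, and slow the aspiration so a little liquid remains.
- Turn off shaking and bottom washing, and use as few cycles as your background allows.
- If cells still lift, coat the plates with poly-D-lysine.

Test the settings on a spare permeabilized plate, washing some wells by hand, and compare them with crystal violet. Check that nonspecific binding stays low, and go back to hand washing if losses persist. Repeat the experiment, because uneven cell loss makes this plate's MTSEA comparison unreliable.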